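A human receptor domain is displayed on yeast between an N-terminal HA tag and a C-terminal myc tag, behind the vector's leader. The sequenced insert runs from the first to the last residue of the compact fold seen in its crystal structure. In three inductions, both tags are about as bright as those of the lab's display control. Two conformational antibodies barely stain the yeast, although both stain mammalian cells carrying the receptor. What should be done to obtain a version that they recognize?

Mutagenize this construct at about three nucleotide changes per gene, and sort for conformational binding relative to display. The reason follows from how the signals arise.

Let D be the number of fusions on a cell, p the fraction that are full length, and f the fraction of those that are folded. Above background, HA scales with D, myc with Dp, and antibody binding with Dpf.

A retained native signal peptide or a hydrophobic membrane-proximal stretch outside the fold can lower both D and f, probably through aggregation and retention inside the cell. When an insert carries either one, shorter versions must be compared before the fold is blamed.

This insert, however, begins and ends with the fold, so it carries neither, and cutting further would remove structure. Bright tags confirm that D and p are healthy. That leaves f, and the ordinary reading holds: the domain folds poorly on yeast.

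Check the sorted hits with an antibody not used in sorting, a heat denaturation curve, and size-exclusion chromatography of the soluble protein.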